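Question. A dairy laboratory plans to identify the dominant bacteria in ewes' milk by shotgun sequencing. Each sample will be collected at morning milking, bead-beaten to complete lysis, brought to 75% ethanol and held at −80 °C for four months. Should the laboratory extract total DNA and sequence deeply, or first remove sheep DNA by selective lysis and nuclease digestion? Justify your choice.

Model answer. Decay during storage is the obvious concern, but DNA keeps well for months at −80 °C. More relevant is that a method needing protected targets would follow a harsh treatment. Such methods are often dismissed too quickly, since an enclosed signal can outlast the life of its cell. Indeed, when whole bacteria are stored in milk with 75% ethanol, host depletion can still leave their DNA detectable.

That outcome requires something to distinguish bacterial DNA from host DNA when the nuclease arrives. Here every cell is broken before the ethanol goes in. Both kinds of DNA are equally exposed, and the enzyme would digest them together. The laboratory should extract total DNA and sequence deeply enough to allow for a large majority of sheep reads.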